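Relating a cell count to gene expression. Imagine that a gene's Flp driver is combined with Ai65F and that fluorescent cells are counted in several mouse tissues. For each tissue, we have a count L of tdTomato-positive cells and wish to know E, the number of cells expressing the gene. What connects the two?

Setting L equal to E counts background as expression and overlooks missed cells. If a fraction s of expressing cells is labeled, along with B other cells, then L = sE + B.

B includes many gut, bladder and tracheal vessels that glow without Flp, judging by consistent images rather than counts. With heterozygous TRPA1-FlpO, agonist responses put s near one in intact vagal ganglia but far below half in dorsal root ganglia.

So, in every tissue, identify background using matched reporter-only mice, and independently assay red and dark cells to estimate s and B. Only then calculate E = (L − B)/s.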